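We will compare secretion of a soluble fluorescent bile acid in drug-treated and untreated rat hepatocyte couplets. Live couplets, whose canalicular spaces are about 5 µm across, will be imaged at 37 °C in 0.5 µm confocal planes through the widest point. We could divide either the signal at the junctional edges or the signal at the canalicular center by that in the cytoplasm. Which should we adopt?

This proposal reads intensity from a thin slice of a hollow structure. That can mislead when the label sits on material that the slice may catch or miss, because darkness then has two meanings. With a membrane transporter such as Bsep, a dim canalicular center could be either open lumen or depleted microvilli, which probably explains why junction windows detect its retrieval better.

That ambiguity requires a label confined to membrane. Yours is dissolved in the secreted fluid, so open lumen is exactly what you want to sample, and a 0.5 µm plane through the middle of a 5 µm space lies well within it. Edge windows would mix that fluid with neighbouring cytoplasm.

Use center over cytoplasm, reading both groups at the same time after adding the dye.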